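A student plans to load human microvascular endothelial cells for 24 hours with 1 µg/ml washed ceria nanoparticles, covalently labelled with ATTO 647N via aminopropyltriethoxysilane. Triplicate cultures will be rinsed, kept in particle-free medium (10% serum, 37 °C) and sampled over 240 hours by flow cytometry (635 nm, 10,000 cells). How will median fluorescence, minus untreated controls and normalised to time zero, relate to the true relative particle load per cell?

The normalised fluorescence should follow the true relative particle load closely, so a reading of 50% means that a typical cell holds roughly half its starting load.

Over ten days, one might wonder whether the dye itself fades and mimics particle loss. That would require substantial bleaching or chemical breakdown. However, ATTO 647N is a very stable dye, and its fluorescence is largely insensitive to pH across the range from culture medium to lysosomes. The cultures spend the chase in a dark incubator, and each sampled cell meets the laser once, for microseconds. The label is also covalently attached, and unbound dye has been washed away. Any fading should therefore be small beside the real changes, since a single cell division halves the average load.

Subtracting the untreated controls removes autofluorescence, which is already low with red excitation, and normalising to time zero cancels the brightness per particle. The curve should fall as particles are shared between daughter cells or exported, both of which truly reduce the load per cell.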